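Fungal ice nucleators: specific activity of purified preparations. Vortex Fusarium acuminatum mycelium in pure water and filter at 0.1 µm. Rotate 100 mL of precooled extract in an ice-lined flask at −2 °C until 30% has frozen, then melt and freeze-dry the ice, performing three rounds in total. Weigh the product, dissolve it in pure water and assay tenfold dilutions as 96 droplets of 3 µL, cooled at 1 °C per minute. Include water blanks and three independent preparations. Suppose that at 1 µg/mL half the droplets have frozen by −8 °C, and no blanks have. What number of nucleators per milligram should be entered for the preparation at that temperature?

A droplet freezes if it contains at least one nucleator active at that temperature, so Poisson statistics apply. With half the droplets unfrozen, the mean number per droplet is −ln(0.5), or 0.693. Each 3 µL droplet at 1 µg/mL contains 3 ng of product, which is 3 × 10⁻⁶ mg. The blanks require no correction.

Three rounds of ice capture, melting and freeze-drying could leave some nucleators behind or inactivate them. This would matter if the figure were meant to describe the original extract or the recovery. Here the final product is both weighed and assayed, so any loss is already part of its specific activity. Fusarium nucleators are also fairly tolerant of freezing and thawing, and activity at −8 °C shows that functional material remains.

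Dilution could cause adsorption to tubes or dissociation of nucleating assemblies. To alter the entry meaningfully, this would have to exceed the counting uncertainty of roughly 30%, and nothing given suggests that it does. The neighbouring dilutions provide a coarse check: about 7% of droplets should be frozen at 0.1 µg/mL and nearly all at 10 µg/mL.

The entry is 0.693 divided by 3 × 10⁻⁶ mg, or about 2.3 × 10⁵ nucleators per milligram of dried preparation, counting all those active at −8 °C or warmer. For one set of 96 droplets, the approximate 95% interval is 1.7–3.1 × 10⁵ per milligram.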